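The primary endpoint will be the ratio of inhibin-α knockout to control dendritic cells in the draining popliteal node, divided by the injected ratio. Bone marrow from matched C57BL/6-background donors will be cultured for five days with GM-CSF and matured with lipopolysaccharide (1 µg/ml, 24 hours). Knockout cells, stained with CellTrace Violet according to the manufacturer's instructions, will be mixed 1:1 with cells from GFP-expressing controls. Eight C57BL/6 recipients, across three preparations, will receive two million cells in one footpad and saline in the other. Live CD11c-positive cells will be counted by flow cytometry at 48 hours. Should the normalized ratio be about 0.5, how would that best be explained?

A normalized ratio of about 0.5 will be read as knockout dendritic cells accumulating in the draining node about half as efficiently as controls, most likely because loss of inhibin-α impairs their migration from the footpad.

Both populations share an injection site, lymphatic drainage and tissue processing, so variation in these largely cancels within each mouse. Dividing by the injected ratio corrects for unequal mixing, and the saline-side node defines background in both fluorescence gates. A deficit that persists alongside control cells points to a property of the knockout cells themselves, which may have been acquired during differentiation or maturation.

The populations carry different labels, so we considered whether staining alone could explain the deficit. It would have to remove or disable half of the knockout cells, which is unlikely with CellTrace Violet at its recommended concentration. Mature dendritic cells divide very little, so the dye will remain bright at 48 hours. That interval is also too short for a primary adaptive response against GFP, and any loss of GFP cells would raise the ratio.

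We will report the geometric mean ratio and its confidence interval, analysing log ratios with preparation as a grouping factor and looking for agreement across all three preparations. Because the endpoint counts live cells present at 48 hours, it includes survival and retention as well as travel, and we will describe the result as roughly halved lymph node accumulation.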